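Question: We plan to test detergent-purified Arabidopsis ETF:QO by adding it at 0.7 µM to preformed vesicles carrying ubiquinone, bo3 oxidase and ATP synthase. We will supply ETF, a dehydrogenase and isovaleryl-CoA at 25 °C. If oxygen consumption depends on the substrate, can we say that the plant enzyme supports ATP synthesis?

Best answer: You would be inferring a product from an upstream signal, and such signals can persist when later steps fail. Algae stored in darkness, for instance, can keep a healthy fluorescence ratio without measurable photosynthesis. Likewise, vesicles can respire without holding protons, so your claim could credit them with ATP they never made.

Bacterial ETF:QO added this way carries electrons but impairs ATP synthesis at 0.5 µM and above, probably through leakage. NDH-2 is tolerated at 1 µM, so enzymes differ and yours needs checking. Titrate it into vesicles driven by NDH-2 and NADH, watching for falling ATP. For the real experiment, incorporate it alongside the oxidase and synthase in 0.5% cholate before desalting, and base your claim on gramicidin-sensitive ATP.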